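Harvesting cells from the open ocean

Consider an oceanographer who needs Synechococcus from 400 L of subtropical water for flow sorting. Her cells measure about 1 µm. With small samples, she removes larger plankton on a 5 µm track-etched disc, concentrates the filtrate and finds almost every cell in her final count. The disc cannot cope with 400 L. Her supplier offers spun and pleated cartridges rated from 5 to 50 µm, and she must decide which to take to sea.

She should begin with 35 µm pleated polypropylene, which can match her disc. Although 20 µm sounds generous, fibrous media trap small cells within their thickness, and roughly two fifths of the harvest can be lost. Pleating helps little.

Because 35 µm rests on limited evidence, measurement decides. She pumps diluted culture through the full rig with each prefilter, in replicate at working flow, and calculates cells recovered divided by cells supplied. She accepts a cartridge that nearly equals the disc, otherwise goes coarser, and confirms with 400 L of seawater.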